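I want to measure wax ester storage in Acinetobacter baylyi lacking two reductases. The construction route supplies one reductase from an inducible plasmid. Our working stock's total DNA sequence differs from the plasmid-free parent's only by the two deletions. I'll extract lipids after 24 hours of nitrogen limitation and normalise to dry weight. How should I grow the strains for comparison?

Unequal biomass would be the usual objection, and normalising to dry weight answers it. A strain made with a temporary backup does invite another thought, because a backup that lingers can supply some of the missing function. Residual reductase would make your double mutant resemble a single one.

That requires the plasmid to be present, though, and your stock's sequence shows no added DNA. It also shows no extra mutation to investigate. You already have a true null, with nothing to deplete or cure.

Streak it beside the parent and both single mutants, and start three cultures of each without antibiotic or inducer. Transfer them to low-nitrogen medium at equal density, follow growth, and extract at 24 hours.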